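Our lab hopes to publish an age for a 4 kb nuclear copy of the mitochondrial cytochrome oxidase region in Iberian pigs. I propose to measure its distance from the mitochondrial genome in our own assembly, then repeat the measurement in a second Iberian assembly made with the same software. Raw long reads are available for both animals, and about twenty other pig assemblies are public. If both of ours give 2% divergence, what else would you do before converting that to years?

The usual approach is to divide the distance by a substitution rate and take a second assembly as confirmation, but two unrepresentative copies can agree. Certain pig insertions are about 2% diverged in some assemblies and about 10% in most, a roughly fivefold difference in apparent age. Overwriting with true mitochondrial sequence during assembly or error correction is the suspected reason.

Start by finding the locus in all the public assemblies, using its nuclear flanks. Align every copy to the same mitochondrial genome and tabulate identity alongside the pipeline used. If the values agree, calculate your date as planned.

If your two stand several percentage points higher, collect each animal's raw reads that run from unique flanking DNA into the insertion. The flanks distinguish them from reads of mitochondria. Build a consensus for each animal. Where it is more diverged than the assembly, dating that consensus is the first remedy to try. Where it matches, accept the sequence as real. All copies still descend from one insertion event, so publish one age informed by the wider set of assemblies.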